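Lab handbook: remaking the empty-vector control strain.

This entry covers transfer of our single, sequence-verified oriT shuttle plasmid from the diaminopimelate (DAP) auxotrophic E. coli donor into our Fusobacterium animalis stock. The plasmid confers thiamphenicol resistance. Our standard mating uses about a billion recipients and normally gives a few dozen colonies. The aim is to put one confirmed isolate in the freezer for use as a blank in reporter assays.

Low transfer frequency in this species becomes limiting when many independent transconjugants are required, as with pooled libraries. Those jobs warrant larger cultures and ethanol pretreatment of the recipient. Here one isolate of one plasmid suffices, so follow the standard untreated procedure.

1. Culture the donor for about 9 hours and the recipient anaerobically for about 6 hours, so both are fresh. Use tryptic soy broth with 5 µg/mL hemin and 1 µg/mL menadione for the recipient.
2. Collect at 3,500 × g for 5 minutes and wash, because residual antibiotic could inhibit the recipient.
3. Combine in 1 mL of supplemented broth and centrifuge at 1,500 × g for 5 minutes to bring the cells into contact.
4. Mate anaerobically on Columbia agar with hemin and menadione at 37°C for 18 to 20 hours. Include 300 µM DAP to sustain the donor.
5. Plate anaerobically with 5 µg/mL thiamphenicol and no DAP to exclude both parents.
6. Restreak a few colonies for purity, verify the plasmid, and freeze one.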